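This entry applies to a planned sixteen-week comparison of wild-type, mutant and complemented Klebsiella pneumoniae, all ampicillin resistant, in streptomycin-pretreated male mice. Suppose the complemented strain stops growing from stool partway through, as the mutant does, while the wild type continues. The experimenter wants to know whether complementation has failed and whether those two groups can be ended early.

Keep both groups until week sixteen. Derivatives of one K. pneumoniae strain can remain in these mice for two to three months after stool cultures become negative. A complemented strain can have wild-type-like loads in proximal intestine and colon, about 10 to 100 times the nominal stool detection limit. The reason stool misses them has not been established.

1. At necropsy, collect proximal intestine, ileum, cecum and colon contents from every mouse into separate weighed tubes. A mutant may survive mainly in the lower gut.
2. Suspend, dilute and spread each on the stool medium, such as LB agar with 100 µg/mL ampicillin. Confirm colony identity.
3. If resistance is on a plasmid, also select for a chromosomal marker, since plasmid loss imitates clearance.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass).
5. Tabulate loads, detection limits and positive fractions by segment. Describe blank sites as undetected.

Score shedding duration separately. If the complemented strain matches wild type internally but stops shedding sooner, report internal rescue with incomplete rescue of shedding.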